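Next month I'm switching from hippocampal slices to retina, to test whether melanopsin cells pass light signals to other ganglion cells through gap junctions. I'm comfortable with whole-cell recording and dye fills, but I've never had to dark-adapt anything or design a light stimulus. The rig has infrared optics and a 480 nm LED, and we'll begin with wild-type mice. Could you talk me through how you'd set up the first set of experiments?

I'd first look for light responses that survive synaptic blockade in ganglion cells, then test whether they need gap junctions.

1. Dark-adapt mice overnight and dissect under infrared or dim red light. Remove the vitreous, mount ganglion side up, and perfuse carbogenated Ames at 4 to 6 mL/min and 32 to 34 °C.

2. Calibrate the LED at the tissue. Use 10 second steps from 10¹¹ to 10¹⁴ photons/cm²/s, dimmest first, two to five minutes apart. The brightest is about 41 µW/cm².

3. Tear the inner limiting membrane with a spare pipette, then patch with potassium gluconate and 0.3% Neurobiotin. Save fluorescence until last, because it bleaches the retina.

4. Classify each cell with dim flashes, then add 50 µM L-AP4, 50 µM DNQX and 50 µM D-AP5. Follow with the kainate antagonist ACET (1 µM), because even after fast responses vanish, residual OFF input can leave a small sustained hyperpolarization that you could mistake for coupling. Not every preparation needs it, so compare voltage during long steps before and after ACET. Melanopsin's slow depolarization should survive. Record, then add 10 µM gabazine, 50 µM TPMPA and 1 µM strychnine, since coupled amacrine cells could relay inhibition.

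5. Apply 50 to 100 µM meclofenamic acid for 20 to 30 minutes. It has nonspecific effects, so run time-matched controls and confirm that melanopsin cells still respond.

Practise on ON sustained alpha cells, which are large and express melanopsin. They often stain weakly, so negative staining cannot prove that a response is relayed. Follow up promising results with melanopsin knockouts for the source, and paired recordings for direct coupling.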